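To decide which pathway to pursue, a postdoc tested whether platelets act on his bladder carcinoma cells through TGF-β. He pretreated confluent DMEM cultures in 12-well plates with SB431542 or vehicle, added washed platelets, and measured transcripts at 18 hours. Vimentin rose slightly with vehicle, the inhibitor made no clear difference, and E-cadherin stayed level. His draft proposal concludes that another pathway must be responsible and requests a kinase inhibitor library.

The experiment produced too little induction to reveal whether anything blocked it. One correctable cause is the 1.8 mM or so of calcium in DMEM, which is suspected of letting platelets activate before meeting the cells. Before buying a library, he should try to enlarge the response with EGTA and then retest the inhibitor.

1. He should suspend washed platelets at 2–4 × 10⁸/mL in room-temperature PBS supplemented with 1% BSA and 0.2% disodium citrate, and change each well to about 440 µL of fresh medium.
2. He should add EGTA at 0, 1, 1.5, 2, 2.5 and 3.5 mM just before stimulation. This series matters most, because approximately matching the calcium can boost induction, whereas going over 3 mM can shut it down. The volume to pipette equals final volume multiplied by the ratio of target to stock concentration. A 480 µL well at 2 mM takes 9.6 µL of 100 mM stock.
3. At each level, separate wells should receive platelets at about 2 × 10⁷/mL, buffer, or TGF-β at 20 ng/mL.
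4. He should rinse and lyse the cells 18–20 hours later, then identify the dose with the best platelet response and no change in basal vimentin, TGF-β induction or attachment.
5. Using that dose, he should repeat his comparison, giving 5 µM SB431542 or vehicle 30 minutes before the EGTA and platelets. TGF-β wells with and without inhibitor will confirm that the drug works.

If a clear platelet response disappears with the inhibitor, TGF-β signaling is implicated. If it survives an effective blockade, a wider search is justified. Steady E-cadherin settles nothing, since it can persist while vimentin climbs.

The case for EGTA is still preliminary, so he should verify the improvement over unchelated wells and recheck it in any other medium. He should also see whether high basal vimentin is limiting the fold change.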